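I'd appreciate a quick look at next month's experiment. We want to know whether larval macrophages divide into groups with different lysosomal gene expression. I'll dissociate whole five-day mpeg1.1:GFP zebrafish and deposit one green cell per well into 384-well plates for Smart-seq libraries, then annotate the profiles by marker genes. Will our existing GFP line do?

Your existing line will do. These sorts include non-macrophages, which misleads people who pool the RNA and treat it as macrophage expression. With one cell per well, you can separate those cells after sequencing, so GFP only needs to provide enrichment.

Collect live singlets, discard poor libraries and suspected doublets, and identify macrophages by *mfap4* and accompanying markers. Compare lysosomal genes within that set, and confirm interesting groups by HCR in larvae. Keep your usual GFP gate and run the plates.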